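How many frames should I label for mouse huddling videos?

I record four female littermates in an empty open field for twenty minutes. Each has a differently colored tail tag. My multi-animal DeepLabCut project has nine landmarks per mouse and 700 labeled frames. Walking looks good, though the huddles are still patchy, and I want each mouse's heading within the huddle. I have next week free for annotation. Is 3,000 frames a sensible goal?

Your tags make identity visible within a frame, so a network can learn "the yellow mouse's nose" as a landmark of its own. Multi-animal mode instead finds noses, assembles bodies and links them over time. Huddles disrupt that process, and points get dropped. Another week of labeling is unlikely to change this much.

Reuse your 700 frames in a single-animal project (`multianimal=False`). Define 36 parts, one per mouse and landmark, such as `yellow_nose` and `pink_nose`, with skeleton links only within a mouse. Make sure every converted label follows the tag. This mode predicts all 36 points in every frame, which can recover more correct ones during contact.

The evidence is limited and comes from version 2.2.3, so test both models on held-out huddles that you label by hand. Divide the points with correct mouse, landmark and position by all hand-labeled points. Dividing by predicted points would conceal the gaps. Watch for misplaced points, which may increase, and delete any interval when a mouse is absent, because it still receives coordinates.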